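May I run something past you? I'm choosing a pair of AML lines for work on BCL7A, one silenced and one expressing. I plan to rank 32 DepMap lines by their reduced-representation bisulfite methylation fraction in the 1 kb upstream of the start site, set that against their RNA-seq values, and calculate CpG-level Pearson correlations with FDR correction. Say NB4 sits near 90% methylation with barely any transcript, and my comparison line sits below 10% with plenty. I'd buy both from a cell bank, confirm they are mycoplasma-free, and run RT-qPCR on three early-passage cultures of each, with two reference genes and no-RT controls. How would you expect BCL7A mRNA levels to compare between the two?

Reduced-representation bisulfite sequencing concentrates on CpG-rich DNA, so it reads promoter islands well, and 90% methylation means that nearly every copy is methylated at the covered sites. Dense methylation there usually goes with stable repression, and the RNA-seq independently tells you the transcript is scarce.

Could your cultures differ from the ones DepMap profiled? Lines do drift, but erasing this contrast would take a nearly complete switch in promoter state, which is unlikely in early-passage bank stocks. Your two reference genes take care of input differences, and the no-RT controls will reveal any genomic DNA inflating a weak signal.

So I'd expect BCL7A mRNA to be much lower in NB4 in all three cultures, and readily detected in the comparison line. As a rough estimate, the gap should be tens of times or more, or at least four to five cycles after normalisation. If NB4 falls below your quantification limit, report the fold difference as a lower bound. That sounds like a good silenced and expressing pair, and I'd order them.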